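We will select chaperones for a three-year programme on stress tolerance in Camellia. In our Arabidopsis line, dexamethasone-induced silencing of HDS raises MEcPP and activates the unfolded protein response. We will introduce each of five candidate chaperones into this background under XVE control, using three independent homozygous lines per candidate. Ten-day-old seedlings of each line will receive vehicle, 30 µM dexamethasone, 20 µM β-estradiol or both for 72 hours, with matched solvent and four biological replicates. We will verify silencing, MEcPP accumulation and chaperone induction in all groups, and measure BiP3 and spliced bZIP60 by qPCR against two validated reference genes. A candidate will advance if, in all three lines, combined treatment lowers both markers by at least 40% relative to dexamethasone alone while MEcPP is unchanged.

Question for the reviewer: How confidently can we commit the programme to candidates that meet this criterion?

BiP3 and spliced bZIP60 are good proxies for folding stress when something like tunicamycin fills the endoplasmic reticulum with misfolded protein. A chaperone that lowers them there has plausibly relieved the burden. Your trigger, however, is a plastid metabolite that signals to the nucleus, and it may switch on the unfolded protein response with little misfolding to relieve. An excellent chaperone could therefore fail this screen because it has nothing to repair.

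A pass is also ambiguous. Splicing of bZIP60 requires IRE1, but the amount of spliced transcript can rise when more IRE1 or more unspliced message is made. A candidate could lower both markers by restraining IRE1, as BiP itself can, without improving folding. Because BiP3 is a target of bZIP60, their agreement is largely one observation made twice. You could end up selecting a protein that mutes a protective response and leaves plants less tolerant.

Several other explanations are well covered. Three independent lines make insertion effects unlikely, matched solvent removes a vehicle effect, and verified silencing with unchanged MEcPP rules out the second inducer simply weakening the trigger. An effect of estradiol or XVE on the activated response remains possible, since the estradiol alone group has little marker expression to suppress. What, then, would a plant with no inducible chaperone do when given both compounds? Nothing in the design tells us, because extra chaperone always arrives together with 72 hours of 20 µM estradiol. If the steroid dampens signalling downstream of MEcPP, both markers could fall in all three lines while silencing and MEcPP stayed unchanged. An inactive candidate would meet every part of your criterion, and even a modest effect could lift a weak one over the threshold.

I would therefore not commit the programme on this criterion. Run an empty XVE line in the same silencing background alongside the candidates, giving it dexamethasone with and without estradiol at the same doses and times. Advance a candidate only if all three lines show the 40% reduction beyond any drop in that control, tested as an interaction between genotype and estradiol. Since a quieter response need not mean a hardier plant, confirm that those candidates also improve growth or survival under your target stress before giving them three years.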